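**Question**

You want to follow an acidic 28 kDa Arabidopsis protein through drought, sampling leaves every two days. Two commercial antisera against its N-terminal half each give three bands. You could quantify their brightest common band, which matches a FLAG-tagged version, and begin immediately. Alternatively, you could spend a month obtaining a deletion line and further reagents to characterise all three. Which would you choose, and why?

**Model answer**

The second antiserum confirms the first by recognising the same material. When a check is open to the same error as the thing checked, they can agree whether or not either is right. A fluorescent reporter that retains a scrap of native protein illustrates this: the antibody meant to validate it may bind the reporter itself, giving near-perfect overlap even in the wrong cells.

Here, any abundant leaf protein resembling the N-terminal half might attract both antisera. Its drought response would then be credited to our protein. The FLAG match offers little protection, because tags can slow migration disproportionately and point too high on the gel. The evidence for this trap is thin and mainly from mouse, so in leaves it is a suspicion to check.

I would take the month, since the brightest shared band could be an off-target and a weaker, lower one genuine. I would confirm the deletion, load mutant and wild-type leaves equally, and probe with both antisera plus a C-terminal antibody. I would also express untagged protein in plant cells as a size reference. Each band gets its own verdict: the right one should vanish from the mutant with every antibody and migrate consistently with that reference.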